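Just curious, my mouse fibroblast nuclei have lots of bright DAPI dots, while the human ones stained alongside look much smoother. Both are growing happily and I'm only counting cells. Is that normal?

Yes, that's completely normal. The dots are chromocentres, where the heterochromatin around the centromeres of several chromosomes clusters together. In mice, these regions contain large blocks of AT-rich major satellite DNA, and because DAPI prefers AT-rich DNA, they light up strongly. Human satellite DNA forms much less conspicuous clusters, so those nuclei look smoother.

If you're counting by eye, just carry on. Software sometimes splits a speckled mouse nucleus into several objects, which you can prevent as follows:

1. Apply a Gaussian blur, starting with a sigma of about 2 pixels and increasing it until the dots blend in.
2. Threshold to capture whole nuclei, then fill any holes.
3. Set a minimum area of roughly 30 µm² to exclude specks, and use watershed only if nuclei touch.

Check the outlines on a few fields from each species before running the whole batch.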